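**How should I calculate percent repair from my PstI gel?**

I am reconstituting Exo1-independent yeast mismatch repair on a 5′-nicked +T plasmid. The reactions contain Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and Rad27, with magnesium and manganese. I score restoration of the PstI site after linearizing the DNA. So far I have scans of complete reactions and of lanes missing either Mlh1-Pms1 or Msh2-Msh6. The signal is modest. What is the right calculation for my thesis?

**Best answer**

PstI fragments can come from DNA that was never repaired. The enzyme efficiently nicks the insertion-free strand of a +T site, so an Mlh1-Pms1 nick in the other strand, within about five nucleotides, usually finishes the break. Only a small fraction of substrate is affected, but that matters with a modest signal. Both of your omission lanes lose these nicks, so you need another control.

1. Digest covalently closed, supercoiled substrate with PstI alone. Nicked circles indicate single-strand cutting. Confirm it using oligonucleotide heteroduplexes with a nick near the mispair.
2. Switch to a C-C mispair if your question allows. It is much less susceptible, although not immune.
3. Most importantly, if you keep +T, run a tube missing only polymerase. Leave the substrate, Msh2-Msh6, Mlh1-Pms1, all other proteins, nucleotides and metals unchanged.
4. After the double digest, calculate 100 × fragments / (fragments + full-length linear DNA). Take the complete value minus the polymerase-free value, and show both originals. This is an estimate, since polymerase may really repair some molecules counted as background.
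5. Verify once that the background disappears with endonuclease-dead Mlh1-Pms1. It may also be smaller with magnesium alone or with Exo1 present, so measure it under your own conditions.

Do not subtract your lane without Msh2-Msh6. Polymerase δ can restore the site by strand displacement, which yeast Msh2-Msh6 can suppress by binding PCNA. Removing the complex can therefore overestimate background, and with abundant Rad27 that lane may even exceed the complete reaction.

Instead, use Msh2-Msh6(F337A), which is defective in mispair binding but still suppresses displacement. Mispair-dependent repair should vanish with it. Suppression is not universal, so compare the mutant with your omission lane. More displacement without the complex indicates that it operates in your system. To reduce displacement itself, use less polymerase, move the nick 3′ to the mispair, or change to polymerase ε.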